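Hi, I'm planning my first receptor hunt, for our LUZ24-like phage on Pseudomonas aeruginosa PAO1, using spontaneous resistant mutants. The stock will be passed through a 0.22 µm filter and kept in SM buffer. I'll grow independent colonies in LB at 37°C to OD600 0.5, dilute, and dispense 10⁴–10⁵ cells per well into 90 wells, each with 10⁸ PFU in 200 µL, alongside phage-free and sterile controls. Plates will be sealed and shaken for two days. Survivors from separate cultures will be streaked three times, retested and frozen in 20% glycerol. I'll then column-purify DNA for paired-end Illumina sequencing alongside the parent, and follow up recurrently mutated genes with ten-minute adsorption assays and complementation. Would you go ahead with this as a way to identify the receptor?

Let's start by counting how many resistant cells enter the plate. At one in 10⁵, the plate would hold about ten to ninety. They will only be recoverable if the millions of sensitive cells die, so does exponential PAO1 in LB display enough receptor to be killed? Surfaces change with medium, but reasoning cannot tell us which way. A small amount of experimental data on LUZ24-like phages suggests that their receptor, the polysaccharide Psl, can be scarce under exactly these conditions, letting sensitive survivors overrun the wells. Labs' findings are mixed, so we should test it.

One day of growth curves would settle this. Start at 10⁵ CFU/mL, with and without phage at an MOI of 1, in LB and in MOPS minimal medium with 20 mM acetate, calcium and iron, and read OD600 for 24 hours at 37°C. If LB clears, the plan stands. If only the minimal medium clears, as I expect, LB would give us mostly false survivors. If neither clears, the selection is not ready in either medium.

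We should run that comparison first, then keep whichever medium clears for precultures, selection, streaking and validation.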